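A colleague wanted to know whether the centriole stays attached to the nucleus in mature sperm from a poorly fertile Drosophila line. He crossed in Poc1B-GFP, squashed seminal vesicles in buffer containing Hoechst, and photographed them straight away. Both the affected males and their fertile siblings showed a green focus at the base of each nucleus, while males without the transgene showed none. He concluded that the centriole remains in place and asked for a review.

Most people would begin by taking the green focus as the centriole and checking whether it touches the nucleus. Here that is the right reading.

A spot at this position deserves suspicion when mature fly sperm have been immunostained, because goat and donkey IgG secondaries often bind there even without a primary. His samples, however, went from dissection to microscope with only a DNA dye. They never met an antibody, so there is no IgG to account for the focus, no secondary to replace and no need for a secondary-only slide.

Poc1B-GFP is also a suitable marker, since it persists in the mature centriole after most others have been lost. The males without the transgene supply the relevant background control by ruling out autofluorescence.

He should finish in the normal way, coding the images, measuring the gap between focus and nuclear base, and comparing genotypes with each male as a replicate. If the gaps are alike, his conclusion stands for sperm that reach the seminal vesicle.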